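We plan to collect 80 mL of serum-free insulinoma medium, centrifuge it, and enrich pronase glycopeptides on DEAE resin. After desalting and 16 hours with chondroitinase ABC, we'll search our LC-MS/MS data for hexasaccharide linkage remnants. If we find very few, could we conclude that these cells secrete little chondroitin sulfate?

Your enrichment selects by a property that many molecules share, and then feeds an enzyme. Whatever is collected alongside a target can suppress the reaction that reveals it. An RNA-binding protein purified from bacteria, for example, can seem unable to bind DNA, probably because bacterial RNA still covers its binding surface.

DEAE collects the medium's nucleic acids, and these inhibit chondroitinase. In this system, octasaccharides can predominate even after 16 hours, so your search could make plentiful chains look scarce.

Before drawing that conclusion, treat the desalted material with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, ultrafilter, and then add chondroitinase. For any untreated sample, also search for remnants longer by steps of 379.1115 Da.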